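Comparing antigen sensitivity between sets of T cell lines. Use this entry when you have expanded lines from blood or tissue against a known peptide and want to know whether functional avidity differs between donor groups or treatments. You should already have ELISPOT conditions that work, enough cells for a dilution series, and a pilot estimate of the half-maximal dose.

A bulk line contains many clones, and a small, sensitive subset can extend its response to very low doses while hardly changing its EC50.

1. Match expansion stage and check specific-cell frequencies, because both can affect the comparison.
2. Dilute five logs below the expected EC50, reaching 10 pM for a 1 µM midpoint. Shorter series can cut off the tail.
3. Seed about 30,000 cells per well in duplicate, with several blanks lacking peptide, so that faint responses are measurable.
4. Make the lowest positive dose your predefined readout, since a fitted sigmoid hides tails. To exclude noise, require twice background before subtraction, about five surplus spots, and positive preceding doses.
5. Apply a Mann–Whitney test, tying lines that never turn negative, because their true endpoints are unknown. List EC50s as supporting data.
6. Compare backgrounds and confirm that tails remain after rescaling curves to their plateaus, because a stronger response can mimic higher avidity.
7. Repeat some lines and titrate tetramer if available, because this practice rests on little evidence and some antigens show no tail.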